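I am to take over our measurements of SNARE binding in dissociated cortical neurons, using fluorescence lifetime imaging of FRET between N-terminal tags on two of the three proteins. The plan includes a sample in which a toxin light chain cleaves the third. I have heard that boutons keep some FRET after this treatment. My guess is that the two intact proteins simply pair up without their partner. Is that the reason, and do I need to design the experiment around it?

I do need to design around it. In these neurons, one or two days of light chain takes boutons from about 30–35% bound to about 12–16%. Shafts drop to about zero, because their signal comes from post-fusion complexes supplied by exocytosis. If I called treated boutons zero, I would subtract roughly as much as the whole normal difference between bouton and shaft.

My explanation is likely, but this experiment cannot establish it. Three-SNARE complexes that resist cleavage, or that hold a cleaved fragment, would look identical. Losing the substrate stain and the shaft FRET would only show that the bulk pool was cut. To say "binary", I would need further evidence, such as the signal surviving a knockout of the third SNARE. Nor can I call it readiness to release, since it is still there with release blocked.

That gives me the following steps.

1. I will prepare donor-only neurons and take my zero from their boutons.
2. Alongside them, I will image the tagged pair with and without light chain after 1–2 days, keeping acceptor expression matched and near endogenous levels. Syntaxin/VAMP2 goes with BoNT/E, SNAP-25/VAMP2 with BoNT/C1α-51, and SNAP-25/syntaxin with tetanus toxin.
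3. I will check that treated shafts reach the donor-only level, and troubleshoot cleavage if they do not. If untreated shafts are already low, I will confirm cleavage by immunostaining instead.
4. I will compare treated boutons with donor-only boutons. If they match, I have no detectable remainder. If they are clearly higher, I will record the excess.
5. To estimate the pre-fusion pool in untreated neurons, I will subtract the adjacent shaft's bound fraction from each bouton's, assuming equal post-fusion levels in both. I expect an average of 10–14 percentage points, with wide scatter.

I am adding donor-only coverslips to the next plating, and any excess in treated boutons will go into my figures as "toxin-resistant FRET".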